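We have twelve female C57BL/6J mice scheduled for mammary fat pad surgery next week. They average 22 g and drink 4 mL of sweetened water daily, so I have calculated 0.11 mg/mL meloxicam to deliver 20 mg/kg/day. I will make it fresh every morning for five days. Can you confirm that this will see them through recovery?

Your arithmetic is right, but please do not use this course. It can inflame the gut and make mice dangerously ill, females especially. Nor will fresh solution give steady exposure, because mice do little drinking by day and eliminate half their meloxicam every 2.3 hours. After eight hours without drinking, 0.5^(8 ÷ 2.3) leaves under a tenth. Expect afternoon levels below the estimated therapeutic range, with uncertain pain relief. Ask your veterinarian to switch the route or drug, perhaps to carprofen, cover surgery separately, and assess comfort late in the day.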